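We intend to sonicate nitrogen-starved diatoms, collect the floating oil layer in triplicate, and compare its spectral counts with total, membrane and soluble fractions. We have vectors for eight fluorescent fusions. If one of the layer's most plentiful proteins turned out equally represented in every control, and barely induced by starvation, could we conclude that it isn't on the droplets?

That conclusion would make resemblance to the ideal positive compulsory, and demands of that sort remove whole classes of real cases. Tiny, fragile immune cells carry true proton currents, yet electrical leak shifts the voltage at which these reverse, so standard acceptance limits would probably exclude many good recordings.

Your limits are enrichment and induction, and they could cost you a major coat component. In crude preparations from other starved algae, an abundant coat protein can be unenriched against every control. For diatoms that is a suspicion to test.

Let abundance qualify this protein by itself. Divide counts by protein length, normalise within each sample, and fill most of your eight slots from the top of the reproducible list. Include this candidate despite its weak induction, and see whether its fusion colocalizes with a neutral lipid stain.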